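Arginine carrying two added hydroxyl groups can vanish from a protein-free solution within a week on the bench. Meanwhile, singly hydroxylated forms increase. Someone working out how an enzyme installs those groups may therefore mistake a probable breakdown product for a step along the way.

RNA can also deteriorate before it is measured. Warming nematodes in detergent and proteinase K opens their cuticles but can fragment their RNA, probably because nucleases remain active during slow lysis. The yield looks normal, since the pieces still count.

The chemistry differs, but each procedure leaves an interval in which the sample can keep reacting.

**Exercise**

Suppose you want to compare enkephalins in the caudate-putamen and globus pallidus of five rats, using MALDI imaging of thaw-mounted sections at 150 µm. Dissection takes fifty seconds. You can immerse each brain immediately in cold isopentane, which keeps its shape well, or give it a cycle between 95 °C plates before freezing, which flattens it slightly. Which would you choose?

**Solution**

The first route suspends reactions without ending them. Whatever time they get is spent converting the original material into later forms. Enkephalins correspond to the full-length RNA, peptidases to the nucleases, and clipped peptides to the misleading arginine products. Cleavage continues until freezing and probably resumes on the slide. In rat brain the effect happens to be uneven: enkephalins stay visible in the pallidus but almost disappear from the caudate-putamen, distorting your comparison.

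Don't infer from the worms that all heating is harmful. Mild warmth lets enzymes work, whereas 95 °C permanently inactivates these peptidases.

Choose the second route, because even such prompt freezing cannot preserve labile neuropeptides. Place the fresh brain in a conductive stabilizer, evacuate the holder and begin heating within one minute of decapitation. Finish the structure-preserving program so that the core is treated, then freeze and keep at −80 °C. The flattening is acceptable at 150 µm.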